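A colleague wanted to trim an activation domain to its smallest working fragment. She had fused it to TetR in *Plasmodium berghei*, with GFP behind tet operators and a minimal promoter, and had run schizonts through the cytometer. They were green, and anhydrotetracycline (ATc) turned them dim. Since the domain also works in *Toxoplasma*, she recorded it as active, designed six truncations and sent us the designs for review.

The truncations should wait, because there may be no activity to map. In *P. berghei*, TetR can drive such a reporter unaided, and ATc removes that signal too. Every fragment could then look functional, whatever the domain does in *Toxoplasma*. She should first compare the full fusion with a TetR-only line, both integrated as single copies with the same locus, promoters and reporter. From untreated mean fluorescence, fold activation is (fusion − wild type) / (TetR-only − wild type). Trimming makes sense only if the fusion significantly exceeds TetR-only across independent experiments.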